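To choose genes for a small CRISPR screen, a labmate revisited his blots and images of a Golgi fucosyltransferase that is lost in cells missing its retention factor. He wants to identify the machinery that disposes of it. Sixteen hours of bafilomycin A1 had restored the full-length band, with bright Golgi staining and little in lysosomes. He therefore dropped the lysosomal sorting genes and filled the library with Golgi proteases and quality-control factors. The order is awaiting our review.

Hold the order, because these data cannot justify dropping the sorting genes. The pump that bafilomycin inhibits acidifies the Golgi and endosomes as well as lysosomes. A protein normally bound for lysosomes can therefore pile up in the Golgi during a long treatment. The restored band does not settle matters, since stopping either transport or digestion would preserve it. The transport block is an inference from staining, and its strength differs among cell lines. He should establish the route in his screening line as follows.

1. Prepare two sets of wild-type and mutant cultures, all free of bafilomycin. Leave one untreated and give the other E64d, leupeptin and pepstatin A for the 24 hours before harvest. This pairing matters most, because ongoing digestion can leave mutant lysosomes with even less enzyme than wild-type ones.
2. Starting two days before harvest, load dextran-coated magnetite for 24 hours and chase for 24 hours. Homogenize without detergent and pass the postnuclear supernatant over a magnetic column. Test the captured material for Golgi and endoplasmic reticulum markers.
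3. Blot lysates and lysosomes with long exposures, keeping the bottom of the membrane. An endogenous cytosolic tail tag can reveal stubs that a luminal antibody misses. Divide precursor, mature and fragment signals by a lysosomal membrane marker, then compare genotypes, since some enzyme may be lysosomal normally.
4. Stain both sets, using enzyme-null cells to define background. Measure the Golgi and lysosomal shares of total signal separately.
5. In separate cultures, check whether bafilomycin reduces the fragments, and interpret this with the images. If the enzyme is normally cleaved, inhibit its processing protease and repeat the isolation to see whether delivery needs cleavage.

If mutant lysosomes show excess enzyme with fragments, or an excess uncovered by inhibitors, sorting genes deserve priority. If they show neither, the result is inconclusive and those genes should still stay in the library.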